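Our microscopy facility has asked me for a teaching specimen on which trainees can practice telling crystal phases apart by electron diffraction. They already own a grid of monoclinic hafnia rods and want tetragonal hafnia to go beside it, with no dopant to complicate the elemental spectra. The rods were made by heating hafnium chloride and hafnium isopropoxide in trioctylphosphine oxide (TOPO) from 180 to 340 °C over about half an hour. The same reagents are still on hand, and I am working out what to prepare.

I can use the same chemicals, provided I change when they come together. Repeating that half-hour climb would just give the facility more monoclinic rods. The likely explanation is that nuclei appear during heating, under conditions that encourage growth in one direction, so I need to bypass that stretch entirely.

I will seal 0.64 g of the chloride with 0.95 g of the isopropoxide adduct in the glovebox. Separately, 10 g of degassed TOPO will go up to 390 °C under argon. Only then will I empty the mixed solids into the vigorously stirred flask in one go, using a counterflow, the hood and a shield. Addition at 340 °C would also give tetragonal dots, just marginally larger ones. Two hours is my provisional hold, followed by acetone washing near 80 °C.

I will confirm the phase with wide-area diffraction and look for particles about 1.3 times as long as they are wide. The specimen's label should warn that cubic hafnia looks very similar at this size, and that high-resolution imaging can convert the dots to monoclinic, so trainees must keep the dose low.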